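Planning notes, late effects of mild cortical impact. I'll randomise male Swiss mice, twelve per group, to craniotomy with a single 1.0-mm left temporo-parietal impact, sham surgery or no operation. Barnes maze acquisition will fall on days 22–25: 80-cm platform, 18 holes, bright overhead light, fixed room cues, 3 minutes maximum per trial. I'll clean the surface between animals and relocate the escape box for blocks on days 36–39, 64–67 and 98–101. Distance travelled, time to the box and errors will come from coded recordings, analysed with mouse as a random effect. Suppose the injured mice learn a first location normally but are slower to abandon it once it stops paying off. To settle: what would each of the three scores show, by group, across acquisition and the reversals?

All three scores require the mouse to move, so a sluggish animal could look impaired on time, and a restless one could add distance and errors. To mimic this result, though, a movement change would have to spare days 22–25 and then appear whenever the box moves. Motor effects of a mild unilateral impact should largely have resolved by three weeks, and normal acquisition would show that these mice can run the maze and want to escape. Even late restlessness would not direct them to the old hole. The recordings give me speed anyway, and the shams cover surgery, so the design stands.

During acquisition, distance, time and errors should fall together over the four days, with all three groups overlapping.

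On day 36, every group should get worse on all three scores, because mice that learned the first location will try it first. Sham and unoperated mice should then improve quickly and similarly. Injured mice should keep returning to the old hole and its neighbours, giving longer paths, longer times and more errors at roughly normal speed. The gap should be clearest after the first trial and may narrow by day 39. Time may understate it if many trials reach the 3-minute limit.

If the deficit persists, the gap should reopen on days 64–67 and 98–101, with controls probably relearning faster each time. Normal acquisition followed by slower reversal, with extra errors concentrated at the previous location, would indicate impaired cognitive flexibility with initial spatial learning preserved.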